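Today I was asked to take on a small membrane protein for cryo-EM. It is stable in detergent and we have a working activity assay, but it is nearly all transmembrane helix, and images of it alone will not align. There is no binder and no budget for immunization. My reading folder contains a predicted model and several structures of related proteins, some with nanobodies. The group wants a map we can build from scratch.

Most people would fuse BRIL into a loop and add its Fab. I will keep that in reserve, because even a well-designed junction may hinge, leaving a crisp Fab beside a blurred target.

I should first search those related structures for a nanobody that binds mainly one short loop. An epitope spread over several loops is no use. My matching loop must be of similar length, poorly conserved and unimportant for function.

If a pair qualifies, I will superpose them and move the whole epitope segment onto my protein, joining where the backbones match, with no linkers or register shift. The residues that support the loop must come along too, since rigidity is the aim. I will then give the nanobody the framework contacts that NabFab recognizes, copied from TC-Nb4, and add NabFab and its elbow-stiffening nanobody. All four must coelute.

This is demonstrated for only one carrier, and other folds are less certain. I will compare expression and activity with wild type, judge pilot data by my protein's helices, and draw no conclusions from the borrowed loop.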